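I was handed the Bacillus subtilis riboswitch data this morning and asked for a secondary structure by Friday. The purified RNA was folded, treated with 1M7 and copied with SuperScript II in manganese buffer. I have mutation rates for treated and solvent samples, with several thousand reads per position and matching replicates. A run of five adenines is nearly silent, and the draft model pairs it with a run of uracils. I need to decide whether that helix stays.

Is there any reason to distrust silence at adenine here? There would be if these were NAI adducts read as mutations by TGIRT-III. With that combination, adenine can show the smallest rise over background, and an open run of As can pass for a stem once all the bases share a scale.

But this sample was made with 1M7 and SuperScript II in manganese. Both the reagent and the enzyme differ, and flexible adenines normally report well under these conditions. I have no grounds for boosting their values or removing their constraints, and removing them would cost me useful information about the very helix I care about.

So I will process this in the ordinary way. I will subtract the solvent rates, normalize the four bases together, and fold with constraints at every well-covered position. The five quiet adenines count as evidence that those nucleotides are constrained. If the resulting fold supports the A–U helix with good pairing probability, it stays, with the usual note that tertiary contacts can also lower reactivity.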